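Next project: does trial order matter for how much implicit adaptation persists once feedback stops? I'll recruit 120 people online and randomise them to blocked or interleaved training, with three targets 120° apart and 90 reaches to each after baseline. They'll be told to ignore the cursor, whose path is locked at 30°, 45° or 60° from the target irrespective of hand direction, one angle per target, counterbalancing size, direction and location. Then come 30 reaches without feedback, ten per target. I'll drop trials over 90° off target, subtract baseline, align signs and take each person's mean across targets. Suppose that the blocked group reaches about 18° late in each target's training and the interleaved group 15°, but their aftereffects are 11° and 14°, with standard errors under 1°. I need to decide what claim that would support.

This would support the claim that trial order matters: interleaving gives less adaptation during training but a larger aftereffect at the end of the session. Blocked training leads by 3° and then trails by 3°, dropping 7° against 1° for interleaved training. The aftereffect difference has a standard error below about 1.4°, so it exceeds two standard errors. I'll report it with its confidence interval and the group-by-phase interaction.

Could pooling the three offsets distort this? Adaptation to a clamped cursor is largely saturated across 30–60°, so they should drive similar amounts. More importantly, everyone gets all three, counterbalanced for direction and location, so any effect of size enters both group means equally. It cannot create the reversal, and averaging across targets is sound.

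The claim concerns each schedule as a whole, including the longer wait that blocking imposes on earlier targets, so it doesn't specify a mechanism. I'll write that interleaved practice left about 3° more implicit adaptation than blocked practice over the 30 reaches without feedback.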